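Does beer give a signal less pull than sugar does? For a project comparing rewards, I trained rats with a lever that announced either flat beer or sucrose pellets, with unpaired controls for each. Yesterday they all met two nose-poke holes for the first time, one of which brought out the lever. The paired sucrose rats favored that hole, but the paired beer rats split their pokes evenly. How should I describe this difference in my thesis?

Data like these can arise when two cues both reinforce responding but reveal it on different days. Food cues commonly work in one session, with no habituation described. Ethanol cues can fail that first test, then support a preference in just some later sessions, sometimes only among sign-trackers, which are rats that engaged the lever in training. Yesterday's counts therefore cannot show that your beer cue lacks value.

Extend every group to about four daily sessions without beer or sucrose. Within each reward, subtract the controls' active-minus-inactive score from the paired rats' score. Analyze reward, pairing, hole and session together. Fix your remaining comparisons now, include sign-trackers versus other paired animals, and correct for their number. Report the extension as a change of plan, and graph both holes throughout so that a passing preference is visible.

Avoid blaming exploration of the holes, which is unproven, as gradual learning could look the same. Nor would brief habituation assure a first-day effect.

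Laboratories differ, and the ethanol delay comes from just one, so let your added sessions check whether it applies to beer.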